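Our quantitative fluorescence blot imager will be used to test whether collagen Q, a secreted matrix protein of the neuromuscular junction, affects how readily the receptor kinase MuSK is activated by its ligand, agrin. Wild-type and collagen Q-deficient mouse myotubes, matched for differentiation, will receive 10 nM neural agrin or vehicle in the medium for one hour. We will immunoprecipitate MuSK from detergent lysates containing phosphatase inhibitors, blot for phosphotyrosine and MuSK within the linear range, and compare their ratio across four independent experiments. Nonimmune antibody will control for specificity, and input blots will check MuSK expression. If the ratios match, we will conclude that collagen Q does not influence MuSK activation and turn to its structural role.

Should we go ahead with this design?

Matching ratios would be informative only if a real change in responsiveness would have separated them. Would it at 10 nM agrin? Neural agrin typically acts on myotubes at tens to hundreds of picomolar. Taking 0.1 nM as half-maximal, a simple saturation curve gives a 99% response. If losing collagen Q made the cells five times less sensitive, they would still reach 95%. With perhaps 20% variation between blots, four experiments give a standard error near 10%, so that four-point difference would vanish. The dose mainly tests the ceiling of the response.

Does the denominator count the right molecules? Agrin in the medium reaches only surface MuSK, through its coreceptor LRP4, whereas detergent lysis also recovers MuSK from internal membranes. Collagen Q associates with this receptor complex and could alter how much stays at the surface. Suppose wild-type cells expose 60% of their MuSK and activate 40% of that, while deficient cells expose 30% and activate 80%. Both give 24% overall, despite a twofold difference per accessible receptor. Input blots would miss this because total expression could be identical. The same shift could also create a difference in the ratio without any change in activation per receptor.

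Could the measurement itself mislead me? A twofold difference in immunoprecipitation yield scales both signals together and cancels within the linear range. Phosphatase inhibitors protect the signal, nonimmune antibody checks specificity, and vehicle samples reveal basal phosphorylation. Those errors should be small beside the first two, and matched differentiation removes the obvious difference between cultures.

I would not run it unchanged, because equal ratios could not rule out a role in activation. I am quite sure about the saturation risk, and consider the surface pool a plausible second one. Replace the single dose with an agrin series from about 0.01 to 10 nM, and biotinylate the cell surface in parallel cultures so that phosphorylation can be related to accessible MuSK. Turn to the structural role if both the curves and the surface levels match.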